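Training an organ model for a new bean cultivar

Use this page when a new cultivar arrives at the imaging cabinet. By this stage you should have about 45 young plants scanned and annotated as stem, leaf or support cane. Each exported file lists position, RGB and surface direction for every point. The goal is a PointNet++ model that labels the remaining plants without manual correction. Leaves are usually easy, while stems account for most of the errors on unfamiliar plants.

The main decision is how much random displacement, or jitter, to give the training points. Copying the cabinet's precision can make it at least ten times too weak.

1. Split by plant into training, validation and test sets, so that the final check is independent of your choices.
2. Rescale each plant to height 1 and calculate its normals. This makes settings comparable and captures surface directions before they are disturbed.
3. Have the training loader add a new, independent Gaussian offset with standard deviation σ to every coordinate on every load. Preserve RGB, normals and labels, which remain trustworthy information. Never disturb evaluation clouds.
4. Remove any default noise clipping, because it silently weakens large settings.
5. **Train at σ = 0, 0.02, 0.04, 0.08 and 0.12, and keep the settings that turn beans into blurs.** On a 30 cm plant, 0.08 means 24 mm, far wider than a stem. Noise of this order can gain roughly 0.15 in stem F1 when realistic noise gains next to nothing. The likely, though untested, reason is that the network can no longer memorise positions.
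6. Rank settings by validation stem F1 averaged over several seeds, since easy classes mask changes in the overall mean. Count differences of 0.02-0.03 as ties. Raise σ further if scores are still climbing, and settle inside the plateau.
7. Verify that held-out loss no longer rises as training proceeds, then score the test set once to confirm the choice.
8. Also try fresh point subsamples every batch and rotation about the vertical, as both can help substantially. Measure combinations directly, because gains may overlap.

This advice rests on little evidence, and early stopping or a larger training set may reduce the benefit. If your files contain only positions, or your code recalculates normals after displacement, large σ is untested and may be harmful. Include small values in those searches.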